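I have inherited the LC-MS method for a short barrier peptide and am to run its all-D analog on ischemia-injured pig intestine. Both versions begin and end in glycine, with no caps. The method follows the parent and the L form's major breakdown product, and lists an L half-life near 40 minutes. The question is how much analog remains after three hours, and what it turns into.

Those uncapped glycines catch my eye. Being achiral, they are identical in both versions, and nearby D-residues may only slow their removal. Instead of assuming stability, I will budget for twice the L half-life, 80 minutes, leaving 2^(−180/80), or roughly a fifth. The inherited method could also miss the main product, because the preferred end can switch. I will cover both single-end losses and the doubly trimmed fragment. Reports are sparse and conflicting, so an early time course must confirm my estimate.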